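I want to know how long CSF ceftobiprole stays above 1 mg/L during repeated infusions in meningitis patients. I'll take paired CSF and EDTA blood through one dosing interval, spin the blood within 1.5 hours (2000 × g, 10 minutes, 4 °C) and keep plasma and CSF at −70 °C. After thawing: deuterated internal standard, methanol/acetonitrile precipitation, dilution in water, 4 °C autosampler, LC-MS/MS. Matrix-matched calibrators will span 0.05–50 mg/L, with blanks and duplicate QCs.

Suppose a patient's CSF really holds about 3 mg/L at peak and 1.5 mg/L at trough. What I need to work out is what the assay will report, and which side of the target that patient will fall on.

My main question is whether this beta-lactam degrades before measurement, since an internal standard added after thawing cannot correct earlier loss. The trough would have to lose a third of its drug to fall from 1.5 to 1 mg/L. Over 1.5 hours, that requires a half-life of about 2.6 hours, or about 5 hours if I allow equal time for thawing and preparation.

CSF does turn alkaline as carbon dioxide escapes, which favors hydrolysis. Even so, I would expect a half-life of many hours to days at room temperature, and longer when cold. A rough, cautious figure of 24 hours gives 4–8% loss. Storage at −70 °C and the chilled autosampler should add little, and any loss in blood awaiting centrifugation does not affect the CSF result.

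Nor do I see a range problem, as the trough is 30 times the lowest calibrator and the peak is far below the highest.

I expect the assay to report close to 3 and 1.5 mg/L, perhaps roughly 2.7–3.0 and 1.35–1.5 after handling. With CSF capped, chilled and frozen promptly, this patient will fall above the 1 mg/L target for the whole dosing interval.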